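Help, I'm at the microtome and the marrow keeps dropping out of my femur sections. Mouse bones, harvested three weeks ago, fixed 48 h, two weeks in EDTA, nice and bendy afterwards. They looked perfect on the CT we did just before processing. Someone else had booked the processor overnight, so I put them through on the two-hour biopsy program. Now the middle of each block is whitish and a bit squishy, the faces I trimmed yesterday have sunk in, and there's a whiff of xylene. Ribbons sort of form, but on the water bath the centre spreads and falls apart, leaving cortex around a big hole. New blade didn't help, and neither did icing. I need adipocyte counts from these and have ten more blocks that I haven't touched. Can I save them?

Yes, very probably. The two-hour program left the marrow poorly infiltrated, with xylene and perhaps water still inside. Stop cutting and reprocess one trimmed block first, then the other ten once it works.

1. Melt it at about 60°C, blot the bone and return it to a labelled cassette.

2. Remove the wax with two or three changes of xylene, an hour each.

3. Give it three one-hour changes of fresh absolute ethanol to remove residual water.

4. Clear in two changes of fresh xylene, 45 to 60 minutes each. It should look translucent, so return it to ethanol if it stays cloudy.

5. Infiltrate with three one-hour changes of fresh wax, under vacuum if possible, and re-embed.

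6. Chill, cut at 5 µm, float briefly at 38 to 40°C, and dry overnight on charged slides at 37°C.

Fresh wax alone can work if xylene is the only problem, but the white centres suggest water too, so I'd do the full sequence.

Adipocytes are counted by their outlines, so the extra solvent is fine. Some shrinkage is likely, which affects size more than number, so treat all groups alike and exclude torn areas from the marrow area. In the trimmed blocks, cut past the damage while keeping depth comparable. Next time, hold the bones in 70% ethanol until the overnight program is free.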